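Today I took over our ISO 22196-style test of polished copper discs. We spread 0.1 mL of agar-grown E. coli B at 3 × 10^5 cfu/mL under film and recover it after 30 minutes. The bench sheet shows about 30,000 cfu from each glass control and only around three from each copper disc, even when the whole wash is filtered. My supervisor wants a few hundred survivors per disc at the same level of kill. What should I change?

I'll keep the cells on agar and the exposure at 30 minutes, and simply make a thicker suspension in 1/500 nutrient broth. Growth method and timing are the strong influences here. An overnight liquid culture would supply plenty of cells, but they would be tougher.

My reduction is R = log10(30,000 / 3), or about 4. Multiplying density by film volume by 10^(−R), I expect 300 survivors from 3 × 10^7 cfu/mL.

If I balanced cellular binding capacity against copper release, I might expect heavy inocula to shield themselves. Solid copper doesn't seem to behave like a single dose, though, so a hundred times more cells should leave about a hundred times more survivors.

That rests on slim evidence, and experience elsewhere is mixed. I'll test 3 × 10^5, 3 × 10^6 and 3 × 10^7 cfu/mL on one day with three independent cultures, treating empty plates as lower bounds on R. Then I'll see whether the confidence interval for the slope of R against log10 density excludes a meaningful change. My report will list the heavier inoculum as a modification.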